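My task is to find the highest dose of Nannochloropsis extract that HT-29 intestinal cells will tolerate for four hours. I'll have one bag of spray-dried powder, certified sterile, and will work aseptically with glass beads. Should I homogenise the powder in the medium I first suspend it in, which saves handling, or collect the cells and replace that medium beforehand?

Microbial contamination is the usual fear, but sterile powder and aseptic handling answer it. I'm less comfortable letting one commercial batch speak for an organism. Products bear traces of how they were made, and repeats from one batch faithfully repeat their effects. I remember that one brand of the euthanasia drug pentobarbital silences flow responses in rat arteries while another doesn't, possibly because of additives.

My equivalent of those additives is culture liquid dried onto the algae. If it hurts the cells, I'll set the ceiling too low and perhaps miss any useful activity.

I'll replace the medium, then. Washable material, possibly growth salts, can account for much of an algal powder's toxicity, and it must come off while the cells are whole. That means two gentle washes at 10% w/v in isotonic medium, followed by homogenisation in the original volume at 4°C. I'll titrate beside unwashed extract for the full four hours and check the washes for protein and pigment, since a depleted extract would also look milder. Then I'll confirm viability at half the washed extract's limit.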